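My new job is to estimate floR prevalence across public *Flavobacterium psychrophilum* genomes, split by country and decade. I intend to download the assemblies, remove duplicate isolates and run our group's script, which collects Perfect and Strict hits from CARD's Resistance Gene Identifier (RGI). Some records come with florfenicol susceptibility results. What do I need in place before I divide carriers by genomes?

Each call in my table will begin as a predicted protein aligned to a CARD reference. RGI compares the alignment's bitscore with that gene's cutoff and labels anything below it Loose, however small the gap. For floR the cutoff is 750, and in the online RGI of 2023–2024 a full-length, 99%-identical variant from this species falls about 1% short. Without nudging to Strict, a script like ours counts its carriers as negatives. That variant probably confers high-level florfenicol resistance, and I want it in my numerator.

Our installed release may treat it the same way. Before spending computing time on the whole collection, I will take one public assembly known to carry the 413-amino-acid variant and run it three ways: through our script, through `rgi main` with `--include_loose`, and through ResFinder. If our script finds it, our settings are adequate for this variant. If only the other two runs do, I need to change the screen.

In that case my first attempt will go as follows.

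1. I will retain Loose hits, expecting around a hundred distant ones per genome, all below 70% identity.
2. I will start by requiring at least 80% protein identity and 80–120% of the reference length, adjusting these values if needed.
3. I will confirm that each surviving alignment covers most of FloR, and note how far its bitscore lies from the cutoff.
4. I will run ResFinder on the same assemblies and keep imperfect matches, since that is how it lists this variant.
5. I will compare calls with the available susceptibility results, because two tools agreeing does not show that a gene works. Mildly reduced susceptibility also occurs without detectable floR, so it will not earn an isolate a place among the carriers.

The known carrier goes first, and I will calculate no percentages until my screen recovers it.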